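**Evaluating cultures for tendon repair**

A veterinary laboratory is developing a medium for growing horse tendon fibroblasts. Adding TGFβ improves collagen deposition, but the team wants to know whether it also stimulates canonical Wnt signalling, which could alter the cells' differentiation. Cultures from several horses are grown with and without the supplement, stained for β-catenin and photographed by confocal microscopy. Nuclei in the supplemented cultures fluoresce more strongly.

Nuclear fluorescence must be judged against the rest of the same cell. In fibroblasts, TGFβ can enlarge the cytoplasmic, nuclear and dephosphorylated pools of β-catenin together without stimulating canonical transcription. Brightness alone could therefore lead the team to reject a useful supplement.

Identify nuclei with DAPI and cell boundaries with a whole-cell stain, assigning the area between them to cytoplasm. Measure background in both regions of secondary-only cells, and calculate the following for each stained cell:

**Enrichment = (mean nuclear signal − nuclear background) ÷ (mean cytoplasmic signal − cytoplasmic background)**

Summarise each culture, pair the two media by horse, and tabulate both intensities with the ratio. Include a known activator, such as APC knockdown with its non-targeting control, to establish the size of a true response. Brighter nuclei with greater enrichment favour activation, whereas brighter cells with unchanged or reduced enrichment demonstrate only accumulation.

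The supporting evidence is limited, comes largely from human cells and is not consistent across laboratories. Verify the interpretation in equine cultures by measuring AXIN2 at equal serum concentrations.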